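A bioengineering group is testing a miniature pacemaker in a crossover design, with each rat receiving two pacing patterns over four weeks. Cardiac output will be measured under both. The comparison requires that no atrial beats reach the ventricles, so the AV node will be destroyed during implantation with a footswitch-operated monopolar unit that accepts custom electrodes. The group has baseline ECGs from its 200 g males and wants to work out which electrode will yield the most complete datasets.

A complete dataset requires a living rat whose block persists. Thus:

Yield = P(survival) × P(lasting block, given survival).

Immediate block does not appear in this product, so it cannot be used to rank electrodes.

Consider survival first. A buried target suggests a needle, but current coagulates tissue onto the shaft. Withdrawal then tears the heart, and losing half the animals is plausible. Enlarging the needle leaves that mechanism intact.

Now consider the second factor. Heating extends below a contact electrode far enough to scar the node. We can therefore remove the puncture while keeping the lesion.

Finally, the electrode must fit beside the aorta. Its clearance equals the distance from its center to the vessel minus its radius. Going from 0.8 mm to 2 mm in diameter consumes 0.6 mm of clearance, usually enough for contact and lethal bleeding. The electrode should therefore be both blunt and narrow, which leads to this procedure:

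1. Smooth and round a straight wire measuring 0.8 mm by 3 cm, and mount it using insulating tape.
2. In the anesthetized, ventilated rat, open the third intercostal space on the right and draw back the auricle with a tapered swab.
3. Let the wire rest on the muscle separating the fat pad from the aorta, sparing the vessel.
4. Before connecting the pacemaker, coagulate for 3 seconds at 25 W or 5 seconds at 20 W.
5. Seek a slow, steady escape rhythm unrelated to the P waves. If it is missing a minute later, reapply once.
6. Keep close watch for two hours.
7. Record five-minute unpaced ECGs at weeks one, two and four, then compare trichrome-stained nodes with those of unpowered shams.

This reasoning does not establish the best diameter, and needles have served some laboratories well. Measure yield in your own pilot, remembering that brief traces can miss occasional conduction.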